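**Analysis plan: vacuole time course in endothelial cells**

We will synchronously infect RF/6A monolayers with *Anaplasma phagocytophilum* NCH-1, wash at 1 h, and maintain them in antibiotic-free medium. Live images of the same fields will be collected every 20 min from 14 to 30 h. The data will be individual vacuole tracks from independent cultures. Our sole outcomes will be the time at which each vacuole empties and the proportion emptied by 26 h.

The usual drug-free culture is flawed when next-day vacuole counts are converted into an input titer, since vacuoles empty and seed others from about 18 h. Such titrations need chloramphenicol at 16 h. Here, emptying is itself the outcome and no titer is calculated, so the drug would suppress the event under study.

We will therefore keep the medium as planned. Each vacuole present at 14 h will be followed until it empties or imaging ends. For each culture, we will report the emptying times and the number emptied by 26 h divided by the number tracked.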